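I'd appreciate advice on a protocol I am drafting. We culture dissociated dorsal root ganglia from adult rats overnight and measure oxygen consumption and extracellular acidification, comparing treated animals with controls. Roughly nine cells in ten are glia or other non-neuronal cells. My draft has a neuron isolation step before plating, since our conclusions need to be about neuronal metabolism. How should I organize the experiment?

You can probably drop the isolation, which risks losing large neurons. Glial numbers and their glycolytic reputation are poor guides here. After one night, non-neuronal cells can contribute minimally to both measurements, probably because they are comparatively tiny. This has not been widely tested, so build in a control.

Plate the mixture without adhesive coating, then promptly rinse companion wells several times with medium. Neurons adhere weakly and mostly come away. Work out the timing in a stained pilot. The following day, assay rinsed and untouched wells identically, and use NeuN with DAPI to establish that the rinsed wells still hold abundant non-neuronal cells.

After subtracting background, take the rinsed-to-untouched rate ratio and multiply it by the untouched-to-rinsed ratio of non-neuronal counts. This estimates the non-neuronal share. Obtain it for each readout at rest and under stimulation, ideally in both groups. Restore isolation only if that share could explain your effect.

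Pair treated and control animals on each plate, normalize to total nuclei, and check that their neuronal fractions agree.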